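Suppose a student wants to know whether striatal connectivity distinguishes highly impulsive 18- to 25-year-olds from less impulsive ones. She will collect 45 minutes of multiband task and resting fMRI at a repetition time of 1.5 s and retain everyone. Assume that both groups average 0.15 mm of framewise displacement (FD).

**Do the equal averages exclude motion as an explanation?**
No. Magnitude captures only about half the variance across FD features. Spikiness, frequency content and autocorrelation form other dimensions.

**What should she compute?**
She should average distributional, wavelet and Hurst features of FD across runs, standardize them, and compare her groups on about five principal components.

**What should she report, given that bias from those dimensions is unproven?**
She should give the impulsivity effect adjusted for mean FD, both with and without the components, accepting mean FD if nothing extra emerges and the effect holds.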